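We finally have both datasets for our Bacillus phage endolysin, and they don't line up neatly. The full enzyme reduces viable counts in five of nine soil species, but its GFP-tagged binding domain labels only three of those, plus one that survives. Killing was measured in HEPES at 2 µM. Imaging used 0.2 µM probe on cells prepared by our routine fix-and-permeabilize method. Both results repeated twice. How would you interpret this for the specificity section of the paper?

I'd report killing range and labeling separately, and wouldn't yet claim that the binding domain determines specificity. Partial overlap is common for endolysins, but your assays differ tenfold in concentration and use differently treated cells, so the mismatch could be reproducible and still technical.

- For the two species killed but unlabeled, I'd first suspect the imaging conditions. Fixation and permeabilization can alter or remove wall ligands, especially if your method includes lysozyme or EDTA, which can disrupt S-layers and outer membranes that may carry the ligand. Also, 0.2 µM may miss weak binding. Alternatively, the catalytic domain may act without the binding domain, as it does in some Bacillus lysins.
- The labeled survivor may carry the ligand but have peptidoglycan that resists cleavage. Permeabilization could also expose a normally hidden ligand. If it forms spores, check the culture, since these would survive even if vegetative cells were susceptible.

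The most useful extra experiment is to image live, untreated, exponential-phase cells in the killing buffer at 0.2 and 2 µM probe, with fixed cells alongside and GFP alone as a control. Incubate for 10 to 15 minutes, wash twice and measure killing on the same cultures. Include all nine species, even expected non-binders such as any Gram-negatives, since the three that were neither killed nor labeled could also have lost a surface ligand during preparation.

Use the live-cell data to define the binding range. If killing without labeling persists, test the catalytic domain alone at equal molarity. If the survivor still binds, test digestion of its isolated walls.

If you must submit now, you could write:

"The endolysin (2 µM) reduced viable counts in five of nine species. Its GFP-tagged binding domain (0.2 µM) labeled fixed, permeabilized cells of three susceptible species and one non-susceptible species. Detectable labeling therefore overlapped only partly with susceptibility. Binding to the five unlabeled species remains unresolved, as untreated cells were not examined. Because the assays differed in protein concentration and cell preparation, these data do not establish whether binding-domain recognition determines the killing range."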